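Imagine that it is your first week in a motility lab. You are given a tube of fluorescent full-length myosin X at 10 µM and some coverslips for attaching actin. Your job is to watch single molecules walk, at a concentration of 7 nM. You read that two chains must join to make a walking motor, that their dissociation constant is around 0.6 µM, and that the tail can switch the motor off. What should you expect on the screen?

Every moving spot is a pair of chains, and that pair may have formed back in the stock tube. In there, about 84% of the chains are paired. Calculate the equilibrium at 7 nM and you get 2%, which might persuade you to go home. But pairs take time to come apart, so just after dilution you could have forty times that many.

How long do they last? The dissociation constant won't tell you, because it is a ratio of two rates. Borrowing a typical on-rate just gives you a guess. And the inhibitory tail? You need only a minority of molecules to be switched on.

So expect runs, even without cargo, provided you work in the right order. Keep the stock concentrated, get the chamber completely ready, then dilute and load straight away. Do that again for each chamber.

We think slow separation explains why this works, although that hasn't been proved. Test it by letting one dilution sit, then comparing runs per actin length per minute in unbleached fields. A drop would support the idea.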